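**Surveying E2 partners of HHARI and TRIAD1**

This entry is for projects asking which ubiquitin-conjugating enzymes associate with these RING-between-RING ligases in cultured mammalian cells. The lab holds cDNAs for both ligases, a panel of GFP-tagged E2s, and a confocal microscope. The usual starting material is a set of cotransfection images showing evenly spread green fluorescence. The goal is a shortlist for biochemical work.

1. Do not reject an E2 because its GFP fusion is diffuse. True contacts can be too brief to see.
2. Change the ligase's catalytic cysteine to alanine and add the oligomeric Ash tag. Fuse the E2 to tetrameric Azami-Green and coexpress them. The mutation blocks transfer, while multivalent binding builds visible foci.
3. Keep the E2's catalytic cysteine, because loaded ubiquitin stabilizes binding. Remove transmembrane anchors, which can distort organelles.
4. Compare the share of green intensity in foci with and without the ligase, because some E2 fusions form puncta unaided.
5. Check specificity with Azami-Green alone and binding-defective UBE2L3 F63R.
6. Use Ash-Parkin C431A with UBE2L3 in depolarized cells as a positive control. Self-association lets this inactive Parkin accumulate on mitochondrial phospho-ubiquitin, although its GFP or HA versions do so poorly. For the same reason, never infer normal localization from an Ash fusion.
7. Report foci as binding only, since HHARI and TRIAD1 bind E2 while autoinhibited. Verify E2 loading, then test ubiquitination separately with activated ligase.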